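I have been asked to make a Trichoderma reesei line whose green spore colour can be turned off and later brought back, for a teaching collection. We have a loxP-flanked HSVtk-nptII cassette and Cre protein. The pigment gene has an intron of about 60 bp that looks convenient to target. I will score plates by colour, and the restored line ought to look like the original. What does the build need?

The usual approach is to put the cassette in the intron, spare the donor, branch point and acceptor, and trust splicing to remove whatever remains. Its flaw is that Cre leaves a 34 bp loxP scar, and in Fusarium a scar in a short intron can substantially impair the gene despite intact signals. A scar just upstream of the start codon allows much better recovery there. Results differ between labs, and Trichoderma goes beyond that evidence, so I will treat a scar at either site as a possible partial loss of function and check recovery myself.

Position matters most. These are my steps, with the Fusarium amounts as starting values.

1. I will insert the cassette about 7 bp upstream of the start codon, keeping the intron whole.
2. I will select on 30 mg/L G418, confirm integration and loss of green colour, and single-spore purify twice.
3. I will PEG-transform 100 µL of protoplasts (10^8/mL) with about 5000 units of Cre in place of DNA, alongside a no-Cre control.
4. From the roughly 6 mL of finished mixture, I will plate 600 µL in 15 mL of regeneration medium. After 2 hours I will overlay with 15 mL containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU), which selects against the cassette.
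5. After 4 to 7 days I will move colonies to minimal medium with 12.3 µg/L FdU. In Fusarium up to about half fail here, so I will pick spares.
6. I will identify excisants with a three-primer PCR that separates wild-type, disrupted and excised alleles.
7. I will grow equal plugs of excisants, wild type and disrupted parent together, comparing when the green appears and how deep it gets.

My working expectation is largely restored colour. I will deposit an upstream excisant that keeps pace with the wild type, and turn to scarless replacement if they all lag.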